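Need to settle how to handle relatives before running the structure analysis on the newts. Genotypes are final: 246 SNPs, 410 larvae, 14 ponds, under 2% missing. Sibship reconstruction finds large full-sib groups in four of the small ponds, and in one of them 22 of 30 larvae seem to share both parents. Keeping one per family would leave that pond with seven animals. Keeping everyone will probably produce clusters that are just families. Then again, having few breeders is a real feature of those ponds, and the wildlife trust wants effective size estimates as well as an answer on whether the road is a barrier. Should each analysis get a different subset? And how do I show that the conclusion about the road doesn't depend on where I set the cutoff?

Yes, use different subsets, and write down the rules before looking at the road result. For effective size, keep all 410 larvae and use the sibship method in COLONY, because family sizes are the signal. Report each pond's estimate with its interval as the effective number of breeders, Nb, since a single cohort doesn't directly give generational Ne. Check how the pond with 22 siblings was sampled, as netting one patch could exaggerate a family's share.

For STRUCTURE or PCA, I'd keep at most two per full-sib family, thinning only well-supported groups, say those with probability above 0.9. That limits family clusters without discarding much. You can project the omitted larvae onto the PCA afterwards. Keep the pond that could fall to seven animals, since with 246 SNPs it still gives a usable, if noisier, Weir and Cockerham FST.

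Test the road directly on the same thinned set, because clustering can miss a recent barrier. Model pairwise FST/(1 − FST) against log distance plus a term for being on opposite sides, using an MLPE mixed model to account for pairs sharing ponds.

Then repeat that model with caps of one, two, three and five per family, and with everyone, drawing siblings at random about 100 times per cap. Plot the road coefficient and its confidence interval against the cap. Show the spread among draws separately, since it only measures the effect of which siblings you picked. Clustering needs repeating only at one, two and everyone.

Finally, drop each pond in turn, and then all four small ponds together. Having few breeders inflates differentiation even after thinning, which could mimic a barrier if those ponds lie mostly on one side. If the coefficient holds steady throughout, you have your demonstration. If it appears only with whole families or those four ponds, you can't separate the road from local drift. If there is no effect, tell the trust how large a one the interval allows, because genetic differences take generations to build.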